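# Counting only free nucleosides misses some wobble uridine

Digesting bacterial tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase releases mnm5s2U and its geranyl and seleno relatives in three forms: the free nucleoside, a resistant dinucleotide (+306.025 Da) and an unidentified product 154 Da heavier than the nucleoside. Ordinary LC-MS calibration counts only the first. Expect a few percent to remain as dinucleotide after extensive digestion, plus an unknown share as the +154 product. Put all three on your ion list, because a small dinucleotide peak does not prove full recovery.

Expect milder digestion to leave more of the geranylated forms as dinucleotide, although this is not a like-for-like comparison: time, enzyme dose or other protocol differences could be responsible.

The +154 product likely forms during digestion, when the dinucleotide is cleaved. Nonspecific nuclease activity is one possible explanation, and reaction with a reagent is another.

This holds for E. coli tRNA in negative mode, including geranylated cmnm5s2U and nm5s2U. Check before relying on free-nucleoside counts with other organisms, reagents or positive mode. Ordinary calibration remains appropriate for canonical nucleosides, the 2-oxo uridines (mnm5U, cmnm5U and nm5U), geranylated 2-thiouridine without a C5 side chain and unrelated modifications in the same tRNAs.

Use these calculated [M−H]− values, adding 2.015 for [M+H]+. Start with a ±0.2 window for the +154 product.

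| Target | Free | +154 product | Dinucleotide |
|---|---|---|---|
| mnm5s2U | 302.082 | 456.1 | 608.107 |
| mnm5se2U (selenium-80) | 350.026 | 504.0 | 656.051 |
| mnm5ges2U | 438.207 | 592.2 | 744.232 |

Anyone quantifying these targets should search the whole chromatogram of one full-scan digest for the extra ions. Confirm candidates by isotope pattern, modified-base fragments and absence from an enzyme-only blank.

If the extra forms are negligible, keep ordinary calibration. Otherwise, reporting detection only is workable, and the first thing to try for a total is this:

1. Divide each form's peak area by its own response factor and add the results. A nucleoside standard calibrates only the free form, so call totals that assume equal responses semiquantitative.
2. Vary enzyme dose and digestion time to see whether the total stays constant.
3. Measure recovery by digesting a known amount of modified oligonucleotide, and validate another digestion if recovery is poor. Spiking free nucleoside cannot reveal losses during cleavage from RNA.

By default, monitor all three forms, apply no fixed correction, and report the free nucleoside as a lower bound until you have shown that the extra forms are negligible or accounted for.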